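Equal treatment today does not cancel what cells experienced earlier. Marrow from mice lacking certain genes forms extra bone-resorbing cells in defined medium, although deleting those genes after isolation has no detectable effect. Life in the mutant animal possibly primes or enriches the precursors.

Similarly, a bacterial shape mutant can colonize the mouse gut almost normally from an overnight culture, but badly from a growing one. It possibly encounters gut stresses while still in the state that the flask established.

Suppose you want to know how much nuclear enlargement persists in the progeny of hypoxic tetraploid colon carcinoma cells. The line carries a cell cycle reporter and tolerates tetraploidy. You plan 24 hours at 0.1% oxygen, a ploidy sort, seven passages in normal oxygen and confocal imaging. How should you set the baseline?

The handiest baseline, diploids from the same sort, has a past that later handling may not remove.

| Material | Earlier setting | Supposed reset |
|---|---|---|
| Marrow | Mutant animal | Defined medium |
| Bacteria | Overnight culture | Growth in the host |
| Sorted diploids | Hypoxia | Sorting and reoxygenation |

In one Ewing sarcoma line, exposed diploids gradually acquire nuclei like those of tetraploids, possibly through failed cytokinesis, while unexposed diploids remain stable. If colon cells do likewise, that baseline would understate the enlargement.

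Treat sorted diploids as still exposed, and test for drift:

- Sort both ploidies from exposed and never-hypoxic cultures.
- Normalize to never-hypoxic diploids of the same passage.
- Measure every fraction after sorting, midway and at passage seven, confirming ploidy by DNA cytometry.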